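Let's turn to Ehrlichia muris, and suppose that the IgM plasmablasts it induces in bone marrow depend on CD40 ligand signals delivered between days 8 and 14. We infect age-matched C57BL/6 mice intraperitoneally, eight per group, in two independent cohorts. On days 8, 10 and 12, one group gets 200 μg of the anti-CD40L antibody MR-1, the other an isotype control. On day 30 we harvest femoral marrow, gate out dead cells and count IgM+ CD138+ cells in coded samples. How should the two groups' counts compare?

Let's draw the timeline. We need CD40 ligand between days 8 and 14, and we give MR-1 on days 8, 10 and 12. The antibody persists for days after each injection, so the window is covered. Now imagine we get equal counts on day 30, with the isotype group, viability gate and both cohorts looking fine. What could we have missed?

The step those controls cannot see is whether MR-1 actually blocked its target. If it didn't, we would wrongly call the plasmablasts independent of help. But 200 μg is roughly 10 mg/kg, a conventional blocking dose, and we give it three times at two-day intervals. To erase the difference, enough ligand would have to stay free to sustain a nearly normal response. That would take something like an inactive lot, which we have no reason to suspect. If we did get a null result, we could test the lot against the germinal centre response to a protein antigen.

Next, could the population refill before day 30? We would need the antibody to clear and new precursors to replace almost the whole deficit. Blockade should linger beyond day 14, and we have supposed that the necessary signal comes in that window, so full recovery is unlikely.

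Finally, our gate also collects natural IgM plasma cells and any cells established before treatment. They give us a floor, but would hide the effect only if they greatly outnumbered the induced cells. E. muris expands this marrow population substantially, so we expect the floor merely to soften the fold change.

So we should count clearly fewer live IgM+ CD138+ cells per femur in the MR-1 mice than in the isotype controls, in both cohorts, with counts falling towards the uninfected baseline without reaching zero.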